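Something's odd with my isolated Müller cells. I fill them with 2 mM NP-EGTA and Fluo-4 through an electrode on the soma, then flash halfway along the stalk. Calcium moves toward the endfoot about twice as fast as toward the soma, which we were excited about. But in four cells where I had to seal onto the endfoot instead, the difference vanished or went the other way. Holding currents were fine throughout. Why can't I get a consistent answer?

Your pipette is probably setting the direction. NP-EGTA and Fluo-4 both buffer calcium, and the pipette keeps supplying them even after filling, probably slowing spread toward it. Moving to the endfoot would then cancel or reverse the difference, although four cells are only suggestive.

1. Repeat in unpatched cells. Try 20 µM each of NP-EGTA AM and Fluo-4 AM with 250 µM sulfinpyrazone for 40 minutes at 37°C, then rinse. Isolated cells may need gentler loading.
2. Compare directions within each cell, using flashes that don't saturate the dye. For currents, add perforated patch.
3. If esters fail, fill by pipette until a calcium-insensitive dye such as Alexa 594 plateaus at the far end, then withdraw and allow equilibration. Alternate soma and endfoot seals, matching loading time and flash position. Compare early and late flashes for lingering gradients.

An endfoot preference that survives in intact cells is worth pursuing. Hold off on the twofold claim until then.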